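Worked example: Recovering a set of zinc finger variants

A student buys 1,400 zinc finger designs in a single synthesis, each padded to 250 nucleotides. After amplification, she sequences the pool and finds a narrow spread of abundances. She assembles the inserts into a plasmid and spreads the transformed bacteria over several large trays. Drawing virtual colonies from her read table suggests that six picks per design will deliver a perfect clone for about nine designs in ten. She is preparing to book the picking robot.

The booking should wait until she knows what is on the trays. Her table describes the DNA before cloning, which can leave a balanced pool dominated by a subset of its members. Padding does not prevent this. She could recover only about half the designs, and picking three times as many colonies would then yield mostly duplicates. Such losses are sparsely documented, their cause is unsettled, and some pools escape them, so a direct check is needed.

She should reserve some trays and harvest others that together hold far more colonies than the robot will pick. Sequencing the harvested plasmids with minimal amplification gives each design's frequency, p. A few dozen individually sequenced colonies give the proportion of pure, readable picks, u, and the proportion of those that are perfect, q.

Predicted recovery from N colonies is the average of 1 − (1 − u·p·q)^N over all 1,400 designs, counting unobserved ones as zero. This curve sets the booking. Should it flatten short of her goal, she should repeat the cloning independently or have the missing designs synthesized as a smaller pool.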